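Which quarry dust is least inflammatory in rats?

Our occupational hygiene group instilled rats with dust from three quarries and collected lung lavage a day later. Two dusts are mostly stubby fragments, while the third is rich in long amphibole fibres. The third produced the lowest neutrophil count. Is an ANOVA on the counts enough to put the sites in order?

No, because an ANOVA cannot account for cells left in the lung. Long mineral fibres can cause congestion that may obstruct washout, making the harshest dust look gentlest.

Expose matching rats to each dust and vehicle, and fix their lungs after one day without lavage. Ask a blinded reader to rate infiltration, early granulomas and interstitial thickening throughout the lobes. Order the sites only where pathology and neutrophils concur. Marked lesions with few neutrophils leave that site's position undecided. The warning rests on limited mouse evidence, so your slides must show whether it applies to rats.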